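A cell biologist would naturally assume that bafilomycin, which halts lysosomal digestion, makes a doomed protein pile up in lysosomes. After long treatment, however, a Golgi protein may collect in the Golgi. The same proton pump acidifies both compartments, so the drug probably prevents departure, and lysosomal delivery is underestimated.

Cellular recycling, or autophagy, is similarly measured by blocking breakdown and counting the fluorescent spots that accumulate. Long exposures can alter counts even in mutants that cannot recycle, possibly by disturbing other processes. Any extra spots inflate the estimate. Both measurements mix an intended effect with an unintended one.

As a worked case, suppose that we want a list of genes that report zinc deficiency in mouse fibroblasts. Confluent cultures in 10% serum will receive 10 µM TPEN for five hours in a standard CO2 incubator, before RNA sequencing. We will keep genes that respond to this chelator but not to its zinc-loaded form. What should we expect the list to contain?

The list is defined by subtraction with one drug, and subtraction gathers every pathway that the drug touches under a single heading. Zinc stands where the lysosome stood, and copper where the Golgi did. Expect zinc-responsive genes, mixed with any that respond to losing copper, manganese or iron.

The loaded control may seem equivalent to the recycling mutant, but the mutant leaves side effects visible, whereas zinc loading switches off both kinds of capture. Incubator oxygen allows empty TPEN to strip firmly bound Cu(I), retaining it as Cu(II). Zinc-filled TPEN leaves that copper alone, so copper-responsive genes pass the filter.

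Sequence two further groups: 10 µM PSP-2, a membrane-permeant Cu(I)-selective chelator, and PSP-2 preloaded with equimolar Cu(I), each for five hours. Check viability, and verify depletion by elemental analysis. Withhold the zinc label from genes that respond to PSP-2 but not its loaded form, and confirm the remaining candidates by manipulating zinc transporters.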